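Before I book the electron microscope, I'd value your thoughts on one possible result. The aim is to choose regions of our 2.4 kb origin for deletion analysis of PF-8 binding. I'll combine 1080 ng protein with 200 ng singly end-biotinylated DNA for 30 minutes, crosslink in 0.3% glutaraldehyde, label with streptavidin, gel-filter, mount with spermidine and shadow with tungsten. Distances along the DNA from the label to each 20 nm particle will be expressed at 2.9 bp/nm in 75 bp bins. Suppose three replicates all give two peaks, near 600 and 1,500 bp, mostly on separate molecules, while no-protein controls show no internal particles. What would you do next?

I'd first consider whether the protein, fixed in place by glutaraldehyde, hides or wraps DNA and so shortens your measured distances. A 20 nm particle spans roughly 60 bp, and a full turn around it would take roughly 180 bp. The first is within a bin, while the second could shift a deletion boundary, but neither explains peaks 900 bp apart. Since most molecules carry one particle, errors won't accumulate either. Comparing bound and free contour lengths in the same images will reveal any shortening and check whether spermidine mounting preserves your 2.9 bp/nm.

Glutaraldehyde can also trap fleeting contacts or enlarge oligomers, but random trapping would give a broad background rather than two reproducible peaks. Streptavidin is much smaller than your particles, and the controls argue against it producing internal ones. Even mistaking the labelled end wouldn't create this pair, because 600 bp mirrors to 1,800.

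I'd therefore go ahead with deletions, treating both as preferred binding regions. Remove roughly 300 bp around each, separately and together, and include a similar deletion elsewhere. Score occupancy across all labelled molecules, allowing for shifted coordinates. I'd expect each deletion to remove its own peak. Mostly separate occupancy needn't mean mutual exclusion, since modest occupancy makes doubly bound molecules uncommon anyway.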